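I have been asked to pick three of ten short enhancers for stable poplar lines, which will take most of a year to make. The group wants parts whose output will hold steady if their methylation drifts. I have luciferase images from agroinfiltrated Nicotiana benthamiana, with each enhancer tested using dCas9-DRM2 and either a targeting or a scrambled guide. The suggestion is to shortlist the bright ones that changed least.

What would make an enhancer look steady here? It could be insensitive, DRM2 could be weak, or the leaf could have methylated it already. In that last case, a bright enhancer might actually need methylation, and I would be recommending a part that fades when it loses it.

So I need a demethylase run before ranking anything. I'll request dCas9-TET1, its dead version and plain dCas9, each with scrambled, central and terminal guides in separate patches. An end guide alone could miss a local effect. I also want dead DRM2, a promoter-only reporter and a known insensitive element.

For each leaf I'll take targeting over scrambled with live TET1, divide by the same ratio with dead TET1, and test the logs against zero across plants. A convincing shift either way removes that candidate.

Host methylation is an inference from very little evidence, so I'll check targeted and scrambled patches by bisulfite sequencing. I'll shortlist enhancers whose methylation moved while their light held steady. Those whose methylation never moved stay unresolved, and even my picks will need checking in poplar.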